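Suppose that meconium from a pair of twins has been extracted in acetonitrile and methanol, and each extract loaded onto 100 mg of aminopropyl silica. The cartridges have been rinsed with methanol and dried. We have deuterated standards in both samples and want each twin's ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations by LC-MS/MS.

Each bed holds EtS, EtG and interferences, and each signal depends on what elutes together. Ammoniacal methanol releases all three, so we need three selective conditions instead. Acetonitrile preserves retention of EtG and interferences, plausibly through hydrophilic interactions. Hence 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile yields EtS. Afterwards, the interferences need less acid to leave than EtG does. We therefore discard 1 mL of 1% methanolic formic acid, rinse with methanol, dry, and collect EtG separately in 1 mL at 3%. These thresholds are empirical, so verify each fraction using spiked meconium.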